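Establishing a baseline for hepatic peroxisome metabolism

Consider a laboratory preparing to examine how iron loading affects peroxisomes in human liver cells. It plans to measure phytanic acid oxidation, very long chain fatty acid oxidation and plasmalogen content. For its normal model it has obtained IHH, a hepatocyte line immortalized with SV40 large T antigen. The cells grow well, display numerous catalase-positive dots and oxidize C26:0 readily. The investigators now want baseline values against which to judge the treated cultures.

The most important decision is to change the cells. Use HepG2 or control skin fibroblasts for α-oxidation, and fibroblasts for plasmalogens. HepG2 can be very low in plasmalogens, so each stock must be measured before serving that purpose.

IHH has no detectable PEX7, the receptor for peroxisomal targeting signal 2 (PTS2). Thiolase, phytanoyl-CoA hydroxylase and alkyl-DHAP synthase consequently go unimported, and both α-oxidation and plasmalogens are markedly deficient before any iron is added. The preliminary checks miss this because catalase uses PTS1 and β-oxidation is preserved.

This knowledge derives from one stock and does not extend to independently immortalized hepatocytes. Presume that your IHH cells are affected, and test them beside HepG2 and, if available, known PEX7-deficient cells.

1. Stain catalase and thiolase together. Diffuse thiolase amid catalase puncta signals a selective PTS2 defect, whereas two diffuse patterns suggest general import failure.
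2. Immunoblot thiolase and alkyl-DHAP synthase. Peroxisomes trim both, so the presence of only the larger precursors means that import has failed.
3. Assay α-oxidation and β-oxidation with labelled substrates, comparing with controls in pmol per hour per mg protein. An isolated hydroxylase defect also lowers α-oxidation alone, but leaves thiolase import and plasmalogens intact.
4. Determine the ratio of C16:0 or C18:0 dimethylacetal to its corresponding methyl ester in both liver lines, with control fibroblasts in the same run.
5. Introduce PTS2-GFP with either PEX7 or the co-receptor PEX5L, since loss of either can block this route. After three days, expect puncta only with PEX7.
6. Immunoblot PEX7 and amplify all its exons. Expect absent protein and failure of exon 1 alone, which suggests a deletion.

Cells complemented with PEX7 qualify as normal controls only after metabolic recovery has been verified. Uncorrected IHH cells remain useful as a model of plasmalogen deficiency.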